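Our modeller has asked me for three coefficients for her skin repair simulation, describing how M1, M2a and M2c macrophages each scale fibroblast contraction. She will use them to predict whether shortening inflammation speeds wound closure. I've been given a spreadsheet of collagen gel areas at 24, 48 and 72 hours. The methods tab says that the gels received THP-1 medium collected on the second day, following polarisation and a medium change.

Fitting these numbers would be easy, but what did the fibroblasts actually see? M1 cells put out TNF-α, IL-1β and IL-18 early, and the medium change probably removed most of that. If I hand over three nearly equal coefficients, her simulation will say that switching macrophage state hardly matters, purely because of our collection window.

I need cytokine measurements from both days, across at least three batches. If the subsets stay just as distinct on day two, the spreadsheet may serve. Otherwise I need new gels. I can't simply fit to day-one medium, because I'd be crediting macrophages with the effects of leftover LPS/IFN-γ.

So I'll assemble recombinant versions of the average day-one secretions, minus the polarising reagents. At matched serum, I'll test each with and without reagents preincubated for a day, alongside reagents only, real day-one medium and plain medium. When adding the reagents back recovers the real medium's compaction, I'll fit the coefficients to the reagent-free versions at each time point.

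I'll mark them as provisional, since the approach has had little testing and leaves out vesicles, lipids, unmeasured proteins and feedback between the cells.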